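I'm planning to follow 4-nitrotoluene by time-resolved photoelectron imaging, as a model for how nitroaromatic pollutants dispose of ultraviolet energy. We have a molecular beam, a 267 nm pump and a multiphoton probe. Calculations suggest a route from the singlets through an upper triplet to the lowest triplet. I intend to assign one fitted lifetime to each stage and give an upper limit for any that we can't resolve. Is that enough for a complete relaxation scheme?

**Best answer:** Add broadband transient absorption at 267 nm before you quote those upper limits. They assume that your probe would detect the state if it lasted long enough.

That is unsafe for a close relative of nitrobenzene. At this pump wavelength, nitrobenzene has a step of roughly 5 ps in solution absorption that gas-phase multiphoton imaging misses, despite detecting the singlets. An upper triplet may ionize mainly to a cation state beyond the probe's reach, although cooling within the lowest triplet could also explain the step. Here is how to check your compound.

1. Prepare solutions in an alkane and an alcohol, such as hexane and isopropanol. About 10 mM works for nitrobenzene, so start there and adjust for your absorbance.
2. Pump at 267 nm and probe across 340–750 nm, sampling the first few tens of picoseconds closely.
3. Fit all wavelengths together and look for a component absent from the imaging. In nitrobenzene, absorption at 340–475 nm falls as absorption at 575–750 nm grows.
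4. If there is no extra component, keep fast decay as a plausible explanation.
5. If bands shift or narrow, fit a cooling model first.
6. If an extra decay and rise share a rate and the bands keep their shapes, favor a missed intermediate. Calculate which cation states it preferentially ionizes to and the energy needed to reach them.
7. If that energy exceeds what your probe supplies, try extreme ultraviolet and look at high binding energies. This remedy is unproven even for nitrobenzene, so pursue it only when both spectra and calculation call for it.

Keep the solution lifetimes out of your gas-phase scheme, since the surroundings can change a lifetime tenfold. Use the imaging for the femtosecond singlet decay, and leave the upper triplet's lifetime open until you have the absorption spectra.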